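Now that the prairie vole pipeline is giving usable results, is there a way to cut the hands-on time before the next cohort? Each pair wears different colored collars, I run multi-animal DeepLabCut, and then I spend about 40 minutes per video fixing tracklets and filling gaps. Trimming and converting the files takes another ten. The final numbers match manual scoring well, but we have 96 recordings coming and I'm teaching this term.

Yes. I'd have the network use the collars to identify the voles, since tracklet repair accounts for 64 of the 80 hours you're facing. If you haven't already, set identity to true in config.yaml, recreate the training set, retrain, and track with identity_only=True. Each individual name must correspond to the same collar color in every labeled frame, so audit that first. Add 100 to 200 frames from places where you've had to fix swaps. This works best when the videos are in color and the collars are usually visible.

If much of your time goes on gaps during contact, I'd try a single-animal project first, provided every pair wears the same two colors and both voles stay in view. Convert your labels by script to a full set of body parts per vole, such as red_nose and blue_nose. Multi-animal mode tends to drop points when animals overlap, even with more labeling, whereas this predicts every point and has no tracklets. It also guesses at hidden parts, so check huddles for misplaced points and delete a vole's coordinates whenever it's out of view.

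If fur or huddling often hides the collars, keep your current tracker and have a script sample the color around the neck in clear frames, then assign each tracklet by majority vote.

Next, automate the gaps. Drop low-confidence points, apply a median filter of about five frames, and interpolate gaps up to roughly half a second. Have the script list longer gaps and implausible jumps or body lengths, and review only those. Swaps within a huddle don't change total huddling time, so for that measure just check identities when the voles separate.

Trimming and conversion can become one ffmpeg loop that reads filenames and start times from a spreadsheet, with tracking run straight afterward overnight. Note the start time as you record each session, and keep the lighting and camera position fixed.

Before committing, run three or four videos you've already corrected, including a difficult one and none used for training, and compare the final behavioral numbers. Also try them with no manual cleanup at all, as you may be fixing things that don't affect the results. Allow about two days for setup. If review falls to ten minutes per video, the cohort will take 16 hours, and a trained student could share that.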